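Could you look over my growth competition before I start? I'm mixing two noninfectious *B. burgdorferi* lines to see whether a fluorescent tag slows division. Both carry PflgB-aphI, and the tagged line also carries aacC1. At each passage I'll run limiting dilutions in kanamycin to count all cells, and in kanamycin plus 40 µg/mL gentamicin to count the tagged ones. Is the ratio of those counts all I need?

Change the gentamicin dose first, or you may count both lines as tagged. PflgB-aphI alone can roughly quadruple the concentration needed to stop growth, from 20 to 80 µg/mL.

Before mixing, grow each line separately across twofold gentamicin dilutions. Pick at least 80 µg/mL, high enough to stop your untagged line and well below what inhibits the tagged one. Using 160 is a sensible but unvalidated margin. Leave kanamycin at 200 µg/mL. Include untagged-only wells with every count, and trust the ratio only when they show no growth.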